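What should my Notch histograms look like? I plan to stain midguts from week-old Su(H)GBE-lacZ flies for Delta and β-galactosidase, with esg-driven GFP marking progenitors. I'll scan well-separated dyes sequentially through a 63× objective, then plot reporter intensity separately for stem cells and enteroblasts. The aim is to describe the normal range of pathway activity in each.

Best answer: Most people would ask about bleed-through, but sequential scanning of well-separated dyes should take care of that.

I would look instead at asking one sensor to cover both the high and the low end of a response. Anything beneath its working range comes out alike, so a difference of degree looks like an on/off switch. Cultured neurons show something similar: stripes of a guidance protein that repel one population seem to have no effect on another, until a heavier coating reveals that it responds too.

In your guts, enteroblasts are at the high end and stem cells at the low end. Expect a bright enteroblast distribution and a stem cell peak sitting on background. That peak's width will be mostly noise, and its position will wrongly suggest that Notch is off.

Stem cells do have low baseline activity, and E(spl)mβ-lacZ is known to detect it, so use that line for both histograms. Enteroblasts will still be far brighter, and may need a second, cross-calibrated exposure. Classify cells by Delta and GFP, since both types will now contain β-galactosidase, and plot continuous values beside reporter-free controls. Add flies given up to a week of adult-restricted Notch RNAi, and confirm that their stem cell peak falls back to background.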